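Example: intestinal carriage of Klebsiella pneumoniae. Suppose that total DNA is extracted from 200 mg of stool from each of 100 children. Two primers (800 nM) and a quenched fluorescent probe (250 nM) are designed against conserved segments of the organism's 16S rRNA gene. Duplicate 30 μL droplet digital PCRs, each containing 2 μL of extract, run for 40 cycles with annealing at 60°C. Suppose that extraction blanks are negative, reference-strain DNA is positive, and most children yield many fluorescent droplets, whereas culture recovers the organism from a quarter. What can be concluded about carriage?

At first sight, most children carry K. pneumoniae and culture misses many of them. That requires a species-specific assay, however, and conserved 16S segments are shared with related bacteria, including Enterobacter, Citrobacter and Escherichia coli. Such organisms are present in most children's stool, often in far greater numbers, and would give positive droplets too. Negative blanks argue against contamination, and the reference strain shows that the target amplifies, but neither tests specificity. The droplets therefore cannot establish widespread carriage. Culture supports carriage in at least a quarter, and a better estimate needs a discriminating target, such as the zur–khe intergenic region, checked against related gut species.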